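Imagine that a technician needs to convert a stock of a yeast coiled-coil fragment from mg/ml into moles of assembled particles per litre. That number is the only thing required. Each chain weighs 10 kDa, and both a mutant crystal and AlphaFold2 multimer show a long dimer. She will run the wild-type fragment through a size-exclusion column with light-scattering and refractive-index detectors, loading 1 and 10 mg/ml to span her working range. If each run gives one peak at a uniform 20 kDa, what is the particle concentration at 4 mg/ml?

The answer follows from what the detectors respond to.

1. Light induces an oscillating dipole in each protein particle. For a particle much smaller than the wavelength, all its parts scatter nearly in phase. The scattered amplitude is therefore proportional to its molar mass M, and the intensity to M².

2. At mass concentration c, the number of particles is proportional to c/M. In dilute solution their intensities add, so the excess scattering is proportional to (c/M) × M². This gives R = KcM, where R is the excess Rayleigh ratio and K is a known optical constant.

3. The refractive-index detector supplies c = Δn/(dn/dc). Here Δn is the change in refractive index, and dn/dc is about 0.185 ml/g for ordinary proteins.

4. Combining the signals gives M = R/(Kc). Dividing by the mass of one chain gives the count, which here is 20/10 = 2.

5. An assembly that came apart appreciably over this range would show a lower average mass on dilution. The same uniform mass at both loadings supports using one count throughout.

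6. The particle concentration is then c/M. With 4 g/l and 20,000 g/mol, that is 0.0002 mol/l.

Length appears nowhere in these steps. This becomes a problem when someone takes a dimeric mass as proof of an extended structure. In the helical core of human TEX12, for example, mutant crystals and AlphaFold2 multimer give dimers up to twice as long as the wild-type dimer in solution. A claim about shape needs a measurement of shape, such as small-angle X-ray scattering on the same sequence.

The technician, however, is only counting particles, using a steady mass measured on the very protein in her stock. A straight dimer and a folded one give the same answer, and neither the crystal nor the prediction enters the calculation. She should record the stock as 200 µM dimer and use it.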